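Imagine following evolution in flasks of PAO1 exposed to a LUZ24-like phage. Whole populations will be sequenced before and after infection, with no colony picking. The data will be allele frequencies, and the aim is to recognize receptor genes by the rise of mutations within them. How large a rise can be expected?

The natural first attempt uses LB, since the phage multiplies there. But allele frequencies respond to differences in survival and growth.

Let resistant cells start at frequency f, and let s be the net growth of sensitive cells relative to resistant ones during infection. The final frequency is

f′ = f / [f + s(1 − f)].

For rare mutants to reach half the population, s must fall to roughly f. Weak killing leaves s far higher, so mutants remain undetectable. The culture conditions must therefore allow strong killing.

Some LUZ24-like phages fail this requirement on PAO1 in LB. In acetate minimal medium, they clear the strain and select mutants devoid of their receptor, Psl. Expect the same constraint in population sequencing, but check, as outcomes vary by laboratory.

Grow triplicates in each medium from 10⁵ CFU/mL at 37°C, with and without one phage per cell, reading OD600 hourly for 24 hours. Clearing demonstrates killing, while receptor assignments still need adsorption and complementation tests. Run the flasks in whichever medium clears while its controls grow, beginning with LB if both do.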